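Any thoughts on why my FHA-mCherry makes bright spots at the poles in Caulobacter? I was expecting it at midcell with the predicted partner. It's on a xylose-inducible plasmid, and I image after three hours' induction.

My first suspicion is that you're making too much fusion and it's clumping. Three hours of induction from a plasmid can give a large excess, and mCherry can encourage clustering of fusion proteins. Bright polar spots could then hide a faint, real midcell band.

The second possibility is real binding at the pole. Several Caulobacter division proteins remain at the new pole after division and only reach midcell later, so your prediction could be right for just part of the cycle. The FHA domain might also recognize a different, polar protein. A third possibility is that the tag or your domain boundaries disturb folding, which would give spots even at low expression.

The quickest test is an induction series. Try no xylose, 0.003%, 0.03% and 0.3%, imaging at 30, 60 and 180 minutes, with free mCherry from the same vector as a control. Spots that appear only late or at high dose suggest overexpression, particularly if they're also visible in phase contrast. Cells consume xylose, so the lowest doses may fade with time. Run an anti-mCherry blot too, to check that the fusion is intact.

If spots persist at low expression, mutate the conserved phosphothreonine-binding arginine or serine to alanine. Losing the spots at equal protein levels supports phosphodependent binding, while keeping them suggests aggregation or another interaction. Use the stalk to tell the poles apart, and follow synchronized swarmers through one cycle, ideally with the partner tagged in another color. Moving together from the new pole to midcell would be good evidence for your prediction.

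For the next construct, I'd integrate a single copy at the xylX locus and use monomeric superfolder GFP or mNeonGreen on a flexible linker of 10 to 15 residues. If that still clumps, move the tag to the other end and extend the domain boundaries. If it's simply diffuse, check that the partner really is at midcell and phosphorylated under your growth conditions.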